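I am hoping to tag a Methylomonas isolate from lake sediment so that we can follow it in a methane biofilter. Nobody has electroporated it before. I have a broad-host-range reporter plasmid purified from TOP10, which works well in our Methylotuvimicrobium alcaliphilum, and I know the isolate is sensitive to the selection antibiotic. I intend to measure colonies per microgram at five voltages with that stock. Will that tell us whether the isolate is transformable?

Compare DNA sources first, because blank plates from one stock could simply mean that your isolate rejects its methylation pattern. Preferences differ even among close relatives. M. alcaliphilum appears to favor plasmid from Dam⁺ Dcm⁺ E. coli, whereas M. buryatense can reject such DNA yet accept plasmid reisolated from its own cells. Many other bacteria favor unmethylated DNA. The evidence is too sparse to predict your isolate's behavior.

1. Prepare the same plasmid from TOP10 for both marks, a Dam⁺ Dcm⁻ host such as BL21 for Dam only, and JM110 for neither. Add plasmid recovered from your isolate if you can introduce it by conjugation.
2. Pulse equal amounts into one batch of cells under identical conditions, including a no-DNA control.
3. Repeat about three times, calculate colonies / (micrograms of DNA × fraction plated), and confirm colonies by PCR.
4. Keep the best source fixed while you vary voltage, washing and recovery.

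These hosts differ in other genes too, so this identifies a useful source without proving the mechanism. If all fail, check whether the vector can replicate in your isolate.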